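Seeing little protein come off a nickel column, a hasty reader concludes that the bacteria made little. But some proteins joined to positively charged peptides are present, soluble and simply flowing past. Their purification tag is possibly hidden, though clumping or sticking to other proteins could also explain it. A mild detergent improves capture.

Vaccine researchers meet a better understood case. An HIV envelope protein can be plentiful on cells yet barely stain, because a sugar chain shields the spot that the antibody recognises. Antibodies aimed elsewhere reveal it. In both cases, a failure to bind is easily mistaken for a shortage.

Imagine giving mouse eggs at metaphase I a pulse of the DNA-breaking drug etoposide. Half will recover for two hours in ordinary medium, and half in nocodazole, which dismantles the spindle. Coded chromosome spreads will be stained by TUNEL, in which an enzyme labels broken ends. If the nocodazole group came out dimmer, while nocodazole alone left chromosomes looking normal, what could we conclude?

Once again, quantity is being judged by attachment, in samples whose architecture may differ, and the sample with more concealed sites will be shortchanged. Broken ends stand in for the tag or antibody site, and the enzyme for the column or antibody. The probable cover is the chromosome itself. Announcing faster repair could get the biology backwards.

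When damaged oocytes recover without microtubules, their paired chromosomes lose their orderly cross shape, and TUNEL can sink below that of repairing controls while substantial damage remains. The drug-only control offers no comfort, because this disorder takes both insults. Report the dimming as probable under-detection, and inspect the spreads for lost cross shapes. Then run a comet assay, which lyses the cell and draws damaged DNA into a tail with an electric field. Compare undamaged, freshly damaged and recovered eggs under both treatments, and claim better repair only if the tails agree.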